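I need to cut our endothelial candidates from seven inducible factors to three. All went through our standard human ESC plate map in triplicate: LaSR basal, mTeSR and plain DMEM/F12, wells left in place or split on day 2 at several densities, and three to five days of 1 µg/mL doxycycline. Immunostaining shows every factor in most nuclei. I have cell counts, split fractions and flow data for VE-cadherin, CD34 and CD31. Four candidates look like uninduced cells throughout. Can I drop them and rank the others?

Yes, drop those four. A low score is misleading when it comes from a single base medium or only from cells that were never passaged, since either can hide a capable factor. Your plate map already varies both, along with density and induction length, and the proteins are expressed. You can take the negatives at face value and finish the analysis as usual.

1. Gate on live single cells, and set each marker's threshold using uninduced cells from the matching condition. Apply the same gating rules to all seven candidates.

2. Tabulate VE-cadherin, CD34 and CD31 separately, showing the mean and spread of the replicates. A factor can turn on one marker strongly while leaving another low.

3. Calculate yield per starting cell as (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells). For wells left in place, the replated fraction is 1. This shows whether a high percentage also means a useful number of cells.

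4. Order the three responders by positive fraction and yield in their best reproducible conditions. Treat differences no larger than the replicate scatter as ties, and record the medium and handling beside each score.

5. Record the other four as expressed but inactive for endothelial conversion under the conditions covered. They need no further rescue experiments.

6. If a responder lacks CD31, try 25 ng/mL FGF2 from day 2 as you develop its protocol. This helps with SOX17, but keep wells without FGF2 to see whether it helps your factor.

7. Repeat the three winning conditions in a second pluripotent line, because lines can differ in both efficiency and marker pattern.

8. Check the resulting cells for acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α. Take forward the factors whose cells pass in both lines.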